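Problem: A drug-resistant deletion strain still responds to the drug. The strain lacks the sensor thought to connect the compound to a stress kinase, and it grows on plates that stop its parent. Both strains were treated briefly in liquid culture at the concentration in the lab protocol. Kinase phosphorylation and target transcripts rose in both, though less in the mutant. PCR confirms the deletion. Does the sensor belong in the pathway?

Such data can arise when a protocol uses far more drug than is needed to stop growth. Excess drug may enter the pathway by another route, so a sensor that is required at lower doses looks dispensable. Resistance on plates does not exclude this, because growth and acute signaling can be separable.

First divide your concentration by the wild-type IC90, the concentration that reduces growth by 90%. Then treat both strains with vehicle and about 1, 10 and 100 times the IC90. Judge dependence at the lowest doses that clearly activate the parent, and report the range in which the mutant stays flat.

Measure phosphorylation and transcripts against each strain's vehicle control and against untreated parent, since deletion can shift the baseline. Confirm with another stimulus that a flat mutant can still signal. If it responds only at the top dose, test downstream deletions there to locate the input, and score their growth separately.

No multiple is a universal cutoff, and plate values only approximate liquid conditions. Titrate again after changing medium, culture age or exposure time.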